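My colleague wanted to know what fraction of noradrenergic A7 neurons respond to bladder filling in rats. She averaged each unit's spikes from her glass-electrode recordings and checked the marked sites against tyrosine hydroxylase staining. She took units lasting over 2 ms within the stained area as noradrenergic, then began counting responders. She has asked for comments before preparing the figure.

The denominator needs rebuilding. Total durations overlap between cell types, so her rule can include slow ordinary spikes and exclude noradrenergic ones. Demanding a notch would also lose likely members. She should look for a disproportionately delayed trough. On every upright spike, she should measure from onset to the post-peak zero crossing (D2) and to the trough (D3), then calculate D3/D2. Values exceeding about 1.7 indicate candidates, although this lightly tested boundary needs a matching gap in her data. She can then recount responders among candidates within the stained area.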